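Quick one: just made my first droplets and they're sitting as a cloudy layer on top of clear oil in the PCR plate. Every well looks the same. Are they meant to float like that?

Yes, they're meant to float. The fluorinated oil is denser than water, so the droplets rise, and they look cloudy because thousands of them scatter light. An even layer in every well is just what you want.

They're fragile until cycled, so assuming you're on a Bio-Rad system, finish like this:

1. Heat seal the plate with pierceable foil, usually at 180°C for 5 seconds, with the red stripe facing up. Check that you've picked up only one sheet and that every well rim shows through afterward.
2. Don't vortex or spin the plate, since that can break or merge the droplets. Leave the clear oil where it is.
3. Start cycling within about 30 minutes, using your supermix's program with a 2°C/s ramp and the volume set to 40 µL. The slow ramp lets the droplets heat evenly.
4. Let the plate cool before reading. About 30 minutes at 4°C often improves droplet counts, and overnight in the fridge is fine.

The cloudy layer should still be there after cycling. On the reader, look for at least 10,000 accepted droplets per well and distinct positive and negative bands. If your first counts are low, slow down the transfer next time, taking about five seconds each to draw up and dispense.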